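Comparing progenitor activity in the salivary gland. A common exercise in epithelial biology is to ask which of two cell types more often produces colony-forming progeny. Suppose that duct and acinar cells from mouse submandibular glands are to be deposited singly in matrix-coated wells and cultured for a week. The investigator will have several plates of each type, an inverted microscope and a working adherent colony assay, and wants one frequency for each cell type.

Most people would begin by counting wells with spheres. That measures visible growth, which may not track colony-forming content equally in both cell types. In the adult mouse mammary gland, such counts overlook roughly half the positive CD61+ luminal wells and few basal ones, creating an apparent difference between similar frequencies. Replication and blinding cannot remove it. The effect is not established for salivary cells, so it must be checked.

First score a pilot set of wells of each type. Then dissociate them all, including the apparently vacant ones, and transfer each to its own colony assay. Compare the two results well by well, separately for duct and acinar cells, since agreement in one does not vouch for the other. Note single-colony wells, which could reflect an undivided founder, and present dilution-corrected output per positive clone as a separate median and distribution.

Where both types show close agreement, sphere counts are adequate. Where vacant-looking wells alter the comparison, measure frequency by replating, dividing colony-yielding wells by all wells assayed.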